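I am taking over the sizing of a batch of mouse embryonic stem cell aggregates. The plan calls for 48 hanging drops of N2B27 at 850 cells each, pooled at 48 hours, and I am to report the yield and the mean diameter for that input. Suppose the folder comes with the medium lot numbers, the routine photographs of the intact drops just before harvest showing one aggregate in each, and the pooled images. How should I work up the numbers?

Each object in a pooled image comes from cells that gathered inside a drop, so the link between seeding and diameter depends on how many objects that drop made. With serum and LIF, these cells make one. In N2B27, at about this input, they are known to make several of unequal size, though that could vary with the line, medium preparation or drop shape. If that applied here, counting drops would understate my yield, and I would credit each aggregate with too many starting cells. I would then favour round-bottomed wells for the next batch.

But the photographs answer this directly. They show these very drops, intact and just before collection, with a single aggregate apiece. I have nothing to correct and no reason to change vessels.

So I have 48 aggregates formed, each from a nominal 850 cells, and recovery is the pooled count divided by 48. I will calibrate the image scale, measure every recovered aggregate, and report the yield, mean diameter and spread in the usual way.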